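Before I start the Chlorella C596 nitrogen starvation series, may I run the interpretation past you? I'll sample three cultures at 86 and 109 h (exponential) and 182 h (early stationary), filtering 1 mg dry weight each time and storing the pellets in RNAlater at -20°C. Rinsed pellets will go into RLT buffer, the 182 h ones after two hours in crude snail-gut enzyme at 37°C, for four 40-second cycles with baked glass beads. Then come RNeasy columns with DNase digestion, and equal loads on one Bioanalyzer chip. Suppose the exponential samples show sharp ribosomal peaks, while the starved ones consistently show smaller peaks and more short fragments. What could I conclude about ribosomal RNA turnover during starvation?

Let's follow the ribosomal RNA from culture to chip. Filtration and RNAlater should preserve it similarly at all three times. However, RNAlater suppresses nucleases largely through concentrated salt, without permanently destroying them, so rinsing removes that protection. The exponential samples then go straight into RLT, where guanidinium inactivates RNases as the beads open the cells.

The starved RNA takes a different route, spending two hours at 37°C in dead, salt-treated cells whose walls are being digested. Crude snail-gut enzyme is a digestive mixture that contains nucleases as well as wall-degrading activities, and the cells' own RNases can also recover. Just a few cuts per molecule will move most of the signal from the ribosomal peaks into shorter material, and this incubation could easily do that. Adding RLT afterwards stops the damage but cannot reverse it. Because only the 182 h samples receive this step, the artefact would recur in all three cultures and track starvation perfectly.

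Further along, RNA that leaked out is lost if you discard the digest, and the column loses most pieces below about 200 nucleotides. Longer fragments reach the chip, where they look much the same whether they were cut in the culture or the tube. Equal RNA loading also removes information about abundance, so smaller peaks indicate a lower intact fraction, without telling you how many ribosomes each cell held.

You could conclude only that the 182 h extracts are more degraded. Starvation may well cause ribosome turnover, but damage during the enzyme incubation is the likeliest source of this pattern. I would omit the digestion and disrupt every sample identically, by bead beating directly in RLT with reducing agent or grinding under liquid nitrogen. Split an exponential pellet and process it with and without the enzyme step to measure the artefact. To assess net ribosomal RNA loss, follow intact RNA per cell and per culture volume with a recovery spike and a check on cell breakage; turnover rates would need pulse-chase labelling.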